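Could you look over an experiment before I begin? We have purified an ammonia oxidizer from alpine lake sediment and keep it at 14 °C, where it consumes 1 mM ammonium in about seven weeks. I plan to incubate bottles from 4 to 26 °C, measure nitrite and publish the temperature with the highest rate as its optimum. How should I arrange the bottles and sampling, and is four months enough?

Plan on at least a year, because your coldest bottles will crawl and the warmer ones need repeated transfers. The temperature that wins the first round may be one your isolate cannot live at, with rates still dropping in the third. This rests on a single strain, so test for it instead of subtracting a correction.

1. Inoculate triplicates at 4, 9, 12, 14, 17, 20, 23 and 26 °C with 20% of one culture at 600–700 µM nitrite. Measure day-zero nitrite.
2. Sample warm bottles twice weekly and cold ones every two to four weeks. Check small gains against uninoculated medium and for evaporation.
3. Regress ln(nitrite) on time during exponential growth, and note final nitrite.
4. Most importantly, continue the fastest treatment, its neighbors and the 14 °C control for at least three passages, keeping the transfer conditions constant.
5. Exclude treatments whose rate or final nitrite keeps sinking relative to 14 °C. Extend doubtful ones.

Publish the fastest stable treatment as the optimum, and describe short-lived activity at higher temperatures separately. If nothing declines, your first-round answer stands.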